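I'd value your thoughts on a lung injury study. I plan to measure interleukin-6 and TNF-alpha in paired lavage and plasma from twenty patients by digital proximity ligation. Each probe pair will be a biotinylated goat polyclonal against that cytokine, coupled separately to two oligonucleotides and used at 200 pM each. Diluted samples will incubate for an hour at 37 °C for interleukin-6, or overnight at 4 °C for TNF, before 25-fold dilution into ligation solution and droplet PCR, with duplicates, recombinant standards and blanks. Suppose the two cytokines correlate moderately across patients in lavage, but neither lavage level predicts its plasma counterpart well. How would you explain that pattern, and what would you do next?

I'd read that as compartmentalised inflammation: the two cytokines share a local stimulus in the lung, and plasma is a poor proxy for what is happening there. Next I'd test whether the lavage levels track the lung injury better than the plasma levels do.

Biologically, it fits. Activated alveolar macrophages make both, and TNF induces interleukin-6 in nearby cells, so they should rise together. TNF tends to peak earlier and interleukin-6 has additional sources, so I wouldn't expect a tight correlation. Plasma levels also depend on leakage across the alveolar barrier, production in other organs and clearance, all of which vary between patients.

Could the polyclonals be creating the correlation by recognising the wrong cytokine? A signal needs two probes on the same molecule or complex, so one stray binding event does very little. At 200 pM, weak interactions will have low occupancy, and they tend to fall apart on the 25-fold dilution. An unintended cytokine would need to bind two probes tightly, and interleukin-6 and TNF are structurally unrelated and measured in separate reactions. That's too unlikely to change my reading.

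For the analysis, I'd use paired urea measurements to express lavage values per volume of epithelial lining fluid, then plot the log concentrations and report rank correlations with confidence intervals. With twenty patients, a correlation of 0.5 has an interval of roughly 0.1 to 0.8, so poor prediction from lavage to plasma still leaves room for a modest relationship.

Then I'd compare each compartment with lavage neutrophils, the lavage-to-plasma albumin ratio and oxygenation, ideally adding a second time point in a larger group. If the explanation is right, lavage cytokines should follow local inflammation more closely, and plasma should agree with lavage best in the patients with the leakiest lungs.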